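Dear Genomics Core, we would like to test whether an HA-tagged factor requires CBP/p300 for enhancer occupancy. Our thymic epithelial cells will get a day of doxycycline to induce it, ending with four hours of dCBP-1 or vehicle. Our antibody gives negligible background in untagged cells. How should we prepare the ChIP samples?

Antibody specificity is the usual concern, but your untagged cells answer it. Notice, though, that your drug acts on machinery that your readout relies on. Such treatments can shift a signal independently of the process it reports. In yeast, DTT stimulates recycling of the endoplasmic reticulum yet probably hinders the tag cleavage used to score it, so its effect looks too small.

Here the vulnerable step is making the HA protein. A surplus could conceal weakened binding and suggest that CBP/p300 is unnecessary.

Brief CBP/p300 degradation can indeed increase doxycycline-driven expression, although evidence is limited, and our spike-in cannot correct that. Please quantify nuclear HA protein by immunoblot on your exact schedule. If the arms differ, titrate doxycycline separately until they agree. Send chromatin prepared at those doses, with blots confirming matched protein and depletion in that batch.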